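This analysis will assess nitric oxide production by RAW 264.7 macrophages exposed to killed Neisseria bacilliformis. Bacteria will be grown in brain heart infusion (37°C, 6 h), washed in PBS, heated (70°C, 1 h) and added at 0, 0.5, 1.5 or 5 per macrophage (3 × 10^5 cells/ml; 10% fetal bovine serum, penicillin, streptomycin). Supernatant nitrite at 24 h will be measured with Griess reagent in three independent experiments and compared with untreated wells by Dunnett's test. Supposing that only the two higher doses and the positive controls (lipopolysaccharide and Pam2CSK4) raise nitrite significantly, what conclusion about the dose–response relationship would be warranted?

At 3 × 10^5 macrophages/ml, the three doses supply 1.5 × 10^5, 4.5 × 10^5 and 1.5 × 10^6 bacteria/ml. Allowing several femtograms of lipooligosaccharide per bacterium gives very roughly 1, 3 and 10 ng/ml, a plausible range for nitrite to emerge from background when the stimulus is still cell-bound.

Surviving bacteria could distort these doses, since hourly doubling would give about ten-million-fold growth in a day. However, Neisseria forms no spores, and even a conservative tenfold kill every two minutes at 70°C would eliminate 10^9 organisms in about twenty minutes, against the sixty allowed. Any survivor would then face penicillin and streptomycin, so outgrowth is not a credible explanation.

The measurable range matters mainly at the bottom. Standard media contain roughly 400 to 1,100 µM arginine against a likely 5 to 40 µM nitrite, so substrate exhaustion and Griess saturation are unlikely. Inducing nitric oxide synthase takes about 4 to 6 hours, leaving ample time for accumulation. A rise of only 1 µM, however, would lie near the detection limit and could easily be missed.

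The warranted conclusion is that heat-killed N. bacilliformis induces nitric oxide production in a manner consistent with dose dependence, with 1.5 bacteria per macrophage the lowest tested dose giving a detectable increase at 24 hours. The result at 0.5 does not establish inactivity or a true threshold. Whether the response keeps rising between 1.5 and 5 must be judged from those values, since Dunnett's test compares each only with untreated cells.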